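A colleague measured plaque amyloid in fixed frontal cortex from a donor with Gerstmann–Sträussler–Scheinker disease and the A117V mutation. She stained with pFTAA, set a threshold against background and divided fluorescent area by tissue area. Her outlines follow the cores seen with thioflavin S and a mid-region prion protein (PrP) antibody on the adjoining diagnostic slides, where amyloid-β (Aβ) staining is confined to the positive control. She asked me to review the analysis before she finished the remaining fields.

The analysis is sound, and she should finish it as planned.

An oligothiophene threshold misleads when the dye outlines something other than the PrP cores. That can happen in cerebellum with the F198S mutation, where pFTAA and HS-84 may leave thioflavin-positive cores dark and illuminate a surrounding rim, probably Aβ. The resulting area then describes the wrong deposit, even in tissue free of tau.

Here, her outlines already coincide with thioflavin-positive, PrP-positive cores in tissue without detectable Aβ. The dye is finding the intended material, as it is known to do in A117V neocortex. She has no reason to change dyes or order more stains for this block.

She should keep the exposure and threshold constant, exclude folds and tears, and calculate amyloid load as 100 × pFTAA-positive core area / sampled tissue area. If she also wants total PrP-immunopositive area, it belongs in its own column because it includes diffuse deposits. Her fluorescence percentage can be reported as this donor's PrP amyloid load in frontal cortex.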